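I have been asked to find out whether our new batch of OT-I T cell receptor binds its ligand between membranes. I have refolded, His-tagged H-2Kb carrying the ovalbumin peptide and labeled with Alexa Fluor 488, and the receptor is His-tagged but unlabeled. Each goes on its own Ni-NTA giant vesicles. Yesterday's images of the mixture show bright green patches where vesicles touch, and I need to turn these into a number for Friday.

I cannot credit those patches to OT-I yet. Refolded, labeled class I peptide-MHC can stick these vesicles together and gather between them unaided, so even dead receptor could give this picture. Many tagged proteins don't do this, but having no known homophilic interaction guarantees nothing.

First I'll image H-2Kb vesicles alone at identical loading. After subtracting background, I'll divide contact intensity by the sum of both free-membrane intensities. Overlap gives 1, and any excess is my self-binding baseline. Then I'll remix, marking receptor vesicles with a lipid dye, and score Kb–OT-I contacts separately from Kb–Kb contacts.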